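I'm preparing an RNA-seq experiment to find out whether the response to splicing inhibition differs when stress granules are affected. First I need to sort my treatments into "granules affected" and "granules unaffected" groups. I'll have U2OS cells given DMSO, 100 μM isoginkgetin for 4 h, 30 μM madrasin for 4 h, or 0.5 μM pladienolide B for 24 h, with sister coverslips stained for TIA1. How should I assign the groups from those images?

Unstressed cells have almost no stress granules, so a treatment that prevents their assembly looks just like DMSO. Your isoginkgetin and pladienolide B regimens both nearly abolish arsenite-induced granules, yet these images would put them in the unaffected group. Madrasin would pass as an inducer, although its TIA1 puncta are not canonical granules. Every expression contrast would inherit those errors.

Plate each treatment and DMSO twice, and give one set 0.25 mM arsenite for the final 30 min. Measure granule area and the percentage of positive cells. Where a drug alone gives puncta, co-stain for eIF3b, eIF4B and RPS6. In separate wells, try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM), using arsenite granules as controls. Judge the tests together; madrasin puncta lack all three proteins and resist both agents.

Scarce cytoplasmic mRNA probably explains the suppression, but isoginkgetin could instead affect translation or condensation, so keep mechanism out of your labels. Group the samples as suppressing granules, producing noncanonical puncta or showing no detectable effect, and build your contrasts on those categories.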